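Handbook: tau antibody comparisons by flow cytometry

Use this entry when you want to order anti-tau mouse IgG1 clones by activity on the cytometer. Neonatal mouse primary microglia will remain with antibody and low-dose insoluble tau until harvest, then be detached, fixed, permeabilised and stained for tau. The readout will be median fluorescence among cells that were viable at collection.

Habit puts the most fluorescent sample first, which can reverse the order. In imaging of these cultures, active antibodies decrease tau staining, while preventing Fcγ receptor engagement can give about twice control.

1. Run complexes with and without anti-CD16/CD32 (about 3 µg/ml, 1.5 hours beforehand and again with complexes) to confirm the direction by cytometry.
2. Divide each clone's signal by its preparation's isotype control, giving a shared baseline.
3. If blockade raises fluorescence, put the smallest unblocked ratio first and report net lowering, because staining reflects entry minus loss.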